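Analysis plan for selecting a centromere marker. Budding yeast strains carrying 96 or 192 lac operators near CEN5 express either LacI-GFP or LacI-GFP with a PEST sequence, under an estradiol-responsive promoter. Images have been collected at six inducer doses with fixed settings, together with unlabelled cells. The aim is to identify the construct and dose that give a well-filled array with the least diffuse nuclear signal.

Each protein will receive its own binding curve. A pooled curve would assume that free concentration alone sets occupancy, whereas PEST-driven degradation can remove bound LacI and raise its apparent Kd by 1 + kdeg/koff (degradation rate over dissociation rate).

1. We will correct for autofluorescence and integrate each background-subtracted spot and its surrounding nuclear ring.
2. The spot plateau will be taken as N molecules, two per operator. It should double between arrays. If the PEST version never plateaus, we will provisionally use the stable protein's plateau.
3. Free concentration will be C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number), with volume in litres, checked against tagged proteins of known abundance.
4. We will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free, reporting only an upper bound if every cell is saturated.

We expect to choose stable protein at the lowest dose near saturation. Any PEST penalty will be measured at matched background rather than calculated from half-life, since the tag could also impair binding directly.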